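A pharmacologist would naturally assume that a mutation outside a drug's pocket leaves binding alone. But one used to stop the kinase BRAF forming pairs also loosens its hold on certain inhibitors, probably through a linked change of shape. A response lost for want of bound drug can then be attributed to pairing.

I mention this because parts so often serve more than one purpose. Alter one, and the purpose you were thinking about collects all the credit. Now to your project.

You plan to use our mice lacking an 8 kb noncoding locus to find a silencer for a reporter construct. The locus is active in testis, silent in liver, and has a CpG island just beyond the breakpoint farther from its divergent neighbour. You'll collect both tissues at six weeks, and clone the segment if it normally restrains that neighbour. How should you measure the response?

Your deletion corresponds to the BRAF mutation, and silencing to pairing. What might go unnoticed, as drug binding does, is the segment's ability to terminate transcripts from either direction. That island could mark an unannotated promoter whose RNA normally stops within the segment. In mutants it could carry on into the neighbour, which facing away does nothing to prevent. Exonic qPCR or in situ staining might then send you cloning a silencer that isn't there.

The pharmacologist knows which second function to assay, whereas you must first discover which transcripts exist. Use strand-specific RNA-seq in both genotypes, and plot coverage through both flanking genes. Map wild-type starts and ends, then check whether mutant signal returns to background before the neighbour. Readthrough should follow the surviving promoter's activity, so compare testis with liver. If long reads confirm a transcript joining the junction to the neighbour, hold off cloning, and test whether the rise persists with a terminator restored.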